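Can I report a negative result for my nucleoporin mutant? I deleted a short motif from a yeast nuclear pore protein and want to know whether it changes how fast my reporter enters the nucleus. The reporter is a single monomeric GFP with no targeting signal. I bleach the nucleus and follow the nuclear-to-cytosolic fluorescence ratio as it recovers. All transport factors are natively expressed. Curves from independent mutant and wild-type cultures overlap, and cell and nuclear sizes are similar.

Yes, the ordinary comparison is appropriate for this reporter.

A normal transport result deserves suspicion when the cargo rides on a reusable carrier. Cells may hold so much carrier that delivery continues despite poor recycling. In that situation you would reduce the carrier to a level that wild type tolerates, retest the mutant, and see whether the carrier gets stuck. Your reporter, though, is a lone GFP without a targeting signal. At about 27 kDa, it crosses nuclear pores by passive diffusion. It has no carrier whose surplus could hide a defect, so there is nothing to deplete.

Finish the analysis as usual.

1. Confirm that both strains were grown and imaged at the same temperature, with the same bleach settings and no saturated pixels.
2. Subtract background and calculate the nuclear-to-cytosolic ratio in each frame. Normalise it to that cell's ratio before bleaching.
3. Check that you captured several frames during the rising part of the curve, since slow sampling can make different rates look alike.
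4. Fit each recovery with a single exponential and inspect the residuals. Convert the rate constant k to a half-time using t½ = ln(2)/k. Compartment volumes affect this value, so include your size measurements in the report.
5. Average the half-times within each culture and treat cultures as your replicates. Give the difference between strains with its confidence interval, so readers can see how large a change you can exclude.

If that interval is narrow and includes zero, write that the deletion has no detectable effect on passive nuclear entry of GFP under these conditions. Keep the claim to that cargo, because larger proteins and signal-dependent import were not tested.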